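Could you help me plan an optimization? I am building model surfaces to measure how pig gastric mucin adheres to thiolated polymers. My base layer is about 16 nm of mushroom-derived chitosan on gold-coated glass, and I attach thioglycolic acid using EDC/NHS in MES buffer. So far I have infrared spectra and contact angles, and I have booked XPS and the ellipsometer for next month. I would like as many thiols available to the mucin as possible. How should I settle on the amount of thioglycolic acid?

First find the range in which your chitosan stays on the gold, and optimize within it. Small thiols in excess seem to lift the polymer by bonding to the metal. If you simply chase sulfur, you could end up measuring mucin adhesion to thiol-covered gold.

Spread your samples from about 0.4 to 20 mg/mL, starting with 0.2 M EDC and 0.05 M NHS for an hour at 37 °C. Add three references: buffer alone, coupling agents alone and thiol alone, the last to reveal adsorption. Bring the pH to about 6.5 once everything is mixed, or the acid itself may dissolve your layer.

Use the ellipsometer first, on dried samples. Anything thinner than the buffer reference has lost material. Being thinner than just the coupling-agent reference may only mean fewer EDC adducts.

At the XPS session, ask for gold to be quantified. A continuous layer should let through only a few tenths of a percent, and more gold with less thickness points to detachment. Request detailed S 2p scans too, and separate metal-bound thiolate (162 eV), thiol or disulfide (164 eV), and oxidized sulfur or leftover MES (168–169 eV).

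Now make the cut that matters most. Eliminate every condition with film loss, even if thiolate is undetectable, since that peak arrives later. Eliminate any with thiolate as well. Do not calculate substitution for these samples, because you cannot tell what their sulfur is attached to.

For the rest, scale total sulfur by its 164 eV fraction and take the smallest dose at which the result flattens. Incubate that surface in your assay buffer for a full experiment's duration, then remeasure thickness and sulfur.

Your infrared and wetting data cannot establish grafting, as EDC/NHS shifts both unaided. Support for displacement is indirect and narrow, so let your own series set the limit for this thiol.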